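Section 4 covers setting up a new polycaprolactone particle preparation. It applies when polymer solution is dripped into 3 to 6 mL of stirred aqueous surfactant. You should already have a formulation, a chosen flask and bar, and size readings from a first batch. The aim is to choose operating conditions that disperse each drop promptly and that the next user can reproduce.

1. Clamp the needle at a measured distance above the liquid. A few centimetres can speed mixing five- to eightfold, rivalling the three- to fivefold from doubled stirring, so rpm alone does not define a preparation.
2. Test three distances at each of three speeds, because slow stirring can erase the benefit of height.
3. Film four indicator drops per pairing and time the 95% approach to uniformity. Repeats scatter, and the factors above may not transfer to your flask.
4. Check size, polydispersity and yield before fixing both settings, because the quickest pairing may waste product.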